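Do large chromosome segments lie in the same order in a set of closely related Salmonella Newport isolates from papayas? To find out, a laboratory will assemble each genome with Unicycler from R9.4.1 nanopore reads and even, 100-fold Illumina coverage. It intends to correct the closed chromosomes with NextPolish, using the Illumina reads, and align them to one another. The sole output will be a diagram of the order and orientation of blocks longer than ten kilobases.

An assembly of this kind draws on two sources of information. Nanopore reads span repeats and establish which segment joins which, while Illumina reads supply accurate bases. Polishing then aligns reads to the assembly and makes small local corrections.

It follows that layout is settled during assembly, whereas the final count of wrong bases depends on polishing. When that count matters, NextPolish alone falls short. In closely related Salmonella Newport genomes built by Unicycler from such reads, one round of the nanopore polisher medaka initially adds errors, yet following it with NextPolish leaves a handful, compared with a few dozen from NextPolish alone, outside regions too uncertain to score.

Now apply this to the diagram. Each block is placed by thousands of matching bases. A few dozen small edits scattered over nearly five million positions cannot reverse or relocate it, so both polishing routes give the same picture.

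The laboratory therefore has no need of medaka. It should run Unicycler and NextPolish as intended, align the chromosomes and draw the blocks.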